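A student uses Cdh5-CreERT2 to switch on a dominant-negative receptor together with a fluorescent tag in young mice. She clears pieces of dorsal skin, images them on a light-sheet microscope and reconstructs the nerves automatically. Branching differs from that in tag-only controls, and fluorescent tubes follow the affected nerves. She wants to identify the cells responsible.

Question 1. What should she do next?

She should repeat the experiment with drivers that separate vessels from perineurium: Krt19-CreERT for the nerve sheath, and an endothelial line confirmed to spare it.

Question 2. Why are the fluorescent tubes insufficient evidence for a vascular cause?

Perineurium also forms tubes, expresses VE-cadherin and is recombined by Cdh5-CreERT2. Losing receptor function there can alter branching, so her result points only to Cdh5-expressing cells.

Question 3. How should she read the new results?

Altered branching with either driver supports a role for its targets. An unchanged Krt19-CreERT cohort excludes little, because few sheath cells recombine.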